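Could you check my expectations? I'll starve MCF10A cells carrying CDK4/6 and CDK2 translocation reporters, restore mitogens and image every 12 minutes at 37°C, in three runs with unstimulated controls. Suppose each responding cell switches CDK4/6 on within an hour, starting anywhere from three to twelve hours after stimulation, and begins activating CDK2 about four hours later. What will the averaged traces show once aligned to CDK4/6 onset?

Averaging by time since stimulation would spread the CDK4/6 transitions across a nine-hour window and produce a gradual ramp. Aligning each cell to its own onset removes that spread. Because CDK2 follows at about the same interval in each cell, the same shift also synchronises its rise. Twelve-minute sampling gives roughly five frames across the first transition and twenty across the delay, which is ample.

The two reporters are not perfectly equivalent, however. The commonly used CDK4/6 translocation reporter also responds partly to CDK2, and unstimulated controls cannot cancel this because their CDK2 stays low. That contribution could inflate the later CDK4/6 signal, but it cannot explain a rise four hours before CDK2 activates. Differences in translocation speed or onset detection would also need to amount to hours to change the picture, whereas minutes to tens of minutes are more plausible.

Alignment itself can create a small apparent step when onsets are chosen from noisy traces. Here each responding cell has a real, sustained switch, so errors of a frame or two would only slightly alter its shape. The unstimulated cells provide a check on false onset calls and drift. Late responders do need adequate follow-up, so imaging for roughly 20 to 24 hours will keep the same cells contributing across the comparison.

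The aligned averages should show CDK4/6 low before time zero, rising sharply within about an hour and then remaining elevated. CDK2 should stay near baseline until about four hours and then climb progressively, with its onset rounded by any variation in the delay. The original three-to-twelve-hour spread will disappear from these responder averages, while unstimulated cells should remain largely flat.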